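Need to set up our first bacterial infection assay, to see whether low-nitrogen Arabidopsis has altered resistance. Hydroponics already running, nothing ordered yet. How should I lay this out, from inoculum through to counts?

I'd syringe-infiltrate Pseudomonas syringae pv. tomato DC3000 and count on days zero and three. Order the strain and a coronatine-deficient derivative (check permit requirements), King's B, rifampicin, MgCl2, needleless 1 mL syringes, a 4 mm punch and pestles, plus sid2 seed as a susceptible control.

1. Use four- to five-week-old plants, eight per treatment plus four for day zero, across at least three reservoirs per nitrogen level.
2. Grow fresh bacteria overnight at 28°C with 50 µg/mL rifampicin. Wash and dilute in 10 mM MgCl2 to OD600 0.0002, about 10^5 CFU/mL.
3. Infiltrate three marked, age-matched leaves per plant from underneath, in the morning. Let them dry, take day zero samples, and cover the plants.
4. On day three, grind two discs per plant in 200 µL MgCl2.
5. Dilute tenfold to 10^-6, spot 10 µL on rifampicin plates, and count after about two days at 28°C.
6. Compare log CFU/cm² over three independent runs, treating reservoirs as replicates. Expect around 6 to 7 logs in normally fed Col-0.

Wild-type DC3000 can hide resistance differences, probably because its coronatine suppresses salicylic acid defenses. This varies and may not apply to nitrogen, so if counts match, check with both strains side by side before concluding that resistance is unchanged.

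Practice on low-nitrogen plants first, as their smaller leaves can be harder to infiltrate, and replace the omitted nitrate salts with chlorides to keep potassium and calcium equal. If the leaves are too small, or stomatal defense interests you, spray at OD600 0.2 with 0.02% Silwet L-77 instead.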